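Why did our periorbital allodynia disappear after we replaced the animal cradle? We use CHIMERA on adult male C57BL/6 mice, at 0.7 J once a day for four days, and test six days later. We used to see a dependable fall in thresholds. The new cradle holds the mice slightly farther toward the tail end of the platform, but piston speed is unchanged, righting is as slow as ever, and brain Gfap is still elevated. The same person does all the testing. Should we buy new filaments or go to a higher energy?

Check where you are hitting before you do either. Sliding a mouse tailward over a fixed piston moves the contact toward its nose. With your regimen, a shift from bregma to about 5 mm in front of it can remove nearly all of the threshold drop.

Your quality checks would miss this. Mice lose consciousness for a similar time at either spot, so righting looks unchanged. Anterior hits also provoke a glial response, which is why Gfap, Aif1 or Cd68 alone cannot certify a headache model.

I would do the following.

1. Coat the tip with ink and see where it marks an anesthetized mouse positioned in the new cradle. This is your most informative check.
2. Adjust the cradle until contact is centered over bregma. Write down the external landmarks and align every animal to them.
3. Run a small validation with shams, the corrected position and the uncorrected position, keeping all impacts at 0.7 J. The bregma animals are your positive control, and the tester should be blinded.
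4. Model the day-six data as threshold = sham mean + site effect. Report corrected minus uncorrected with a confidence interval, rather than relying on separate tests against sham.
5. Add grimace scoring at about day five and collect trigeminal ganglia for Egr1 at about day seven. You would expect both to rise after bregma impacts.
6. Plan subsequent group sizes from the corrected position, and compare your effect only with reports that use that site.

If confirmed bregma impacts still give normal thresholds, it becomes reasonable to investigate the filaments and other causes.

Don't treat 5 mm as a cutoff. Support for this pattern is limited, positions are approximate, and a smaller shift has no established effect, so step 3 is your real test. Your current mice might also have ongoing pain, a slight threshold change, or sensitivity on other days. Anyone using females, different energies or different hardware should validate the pattern afresh.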